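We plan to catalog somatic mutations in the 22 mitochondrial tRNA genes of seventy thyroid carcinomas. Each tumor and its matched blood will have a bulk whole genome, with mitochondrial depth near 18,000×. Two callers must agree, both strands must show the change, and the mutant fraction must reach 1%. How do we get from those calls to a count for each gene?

Start with the reads. At depth D, a variant at fraction f has about D × f supporting reads, or 180 at your cutoff. That shows the signal is in the data, but both callers examine the same data, and neither establishes that it was in the tumor.

Next consider what mutation produces. Somatic mitochondrial substitutions are mostly C>T on the heavy strand and T>C on the light strand, with the bias reversed in the control region. If faint calls arise the same way as strong ones, they should share this pattern. Tumor calls above 5% show it, whereas going down to 1% can add excess T>G even with your safeguards. That excess may be technical, although this is unproven, so a gene's tally could be too high.

The test follows directly. Pool calls across tumors and the whole mitochondrial genome, split them into 1–5% and above 5%, and plot each spectrum by strand, keeping the control region separate. Matching spectra justify a lower cutoff, with key calls confirmed in an independent library. Otherwise, count variants above 5% in tumor and below 1% in blood, and title the catalog "tRNA mutations above 5% heteroplasmy."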